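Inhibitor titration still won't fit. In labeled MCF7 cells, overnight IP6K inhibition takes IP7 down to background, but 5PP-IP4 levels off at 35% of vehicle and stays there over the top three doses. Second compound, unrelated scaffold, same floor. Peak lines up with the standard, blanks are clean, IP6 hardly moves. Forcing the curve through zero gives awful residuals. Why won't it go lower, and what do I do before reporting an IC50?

Your floor is most likely an unidentified co-eluting compound, perhaps an IP5 isomer, which can remain even without IP6Ks. Matching retention doesn't prove identity. Less likely is real PP-IP4 that turns over slowly or comes from another kinase, such as IPMK.

1. Check that your integration excludes the earlier peak of Ins(2,3,4,5,6)P5 or its enantiomer, which can rise with IP6K loss and mask the fall.
2. Digest desalted vehicle and top-dose extracts with DIPP1, including mock and standard-spiked controls. If the residual survives while the standard disappears, it is a contaminant. Try a shallower gradient or CE-MS to separate it.
3. If it disappears, it is a pyrophosphate. Extend inhibition to test turnover, then try IPMK knockdown.
4. Fit four parameters with the bottom free, and report a relative IC50 (midpoint 67.5% of vehicle), its confidence interval and the plateau.

Until the residual is identified, use IP7 for your main IC50.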